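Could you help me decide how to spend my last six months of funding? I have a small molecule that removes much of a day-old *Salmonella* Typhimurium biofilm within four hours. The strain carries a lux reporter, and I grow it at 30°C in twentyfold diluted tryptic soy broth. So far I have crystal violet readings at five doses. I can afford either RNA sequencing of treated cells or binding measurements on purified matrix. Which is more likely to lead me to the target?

Let the choice follow from whether your molecule still works on metabolically arrested cells. Sodium azide can arrest them, but expect to need around 6% (w/v) for 2 hours. The familiar 0.02–0.2% can leave a biofilm responsive, which could wrongly send you after the matrix.

That estimate has narrow support, so first expose your own biofilms to 0.5–10% azide and plain medium, recording light every 15 minutes overnight. Take the mildest treatment that holds the signal at background. These amounts are potentially lethal, so use a fume hood for weighing and wash wells before adding acid.

Next, give molecule or vehicle to pretreated biofilms, each with azide maintained or washed out. Verify continued darkness on a duplicate plate. Stain at 2 and 4 hours, and express each blank-corrected reading as a percentage of its matched vehicle. Azide alone should leave the film intact.

If dispersal stops in azide and resumes after washout, favor sequencing. If it persists in dark wells, favor matrix binding. If both arms fail, check viability and your stock's activity before spending anything.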